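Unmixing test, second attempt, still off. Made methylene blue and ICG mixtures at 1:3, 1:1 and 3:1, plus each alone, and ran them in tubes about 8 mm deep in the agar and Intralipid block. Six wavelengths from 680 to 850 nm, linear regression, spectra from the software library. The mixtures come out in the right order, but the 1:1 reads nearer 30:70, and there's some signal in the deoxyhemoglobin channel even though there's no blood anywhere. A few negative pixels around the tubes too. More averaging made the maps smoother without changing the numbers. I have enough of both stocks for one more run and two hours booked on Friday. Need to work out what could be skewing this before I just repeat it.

My best bet is that the library spectra don't match your dyes, since both change shape with concentration and may interact. ICG can also stick to PTFE tubing, redshifting its spectrum. Next is spectral coloring by the block. Any of these could produce false deoxyhemoglobin, and averaging fixes none. The negative pixels are probably ordinary reconstruction artifacts.

1. Before Friday, refit using your single-dye tubes as references, unnormalized and without hemoglobin. Getting 50:50 would implicate library shape, scaling or coloring.
2. Inspect those tubes' cross-sections. If only ICG forms a ring, suspect wall-bound dye, distrust that reference and try another tube material.
3. Check absorbance on small aliquots. If the 1:1 isn't the average of the pure dyes, they're interacting, so dilute or use separate tubes.
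4. On Friday, scan fresh dilutions in water, then in the block, adding 665 nm for methylene blue if available. A difference in shape means coloring, which you can correct with an ink tube at the same depth.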